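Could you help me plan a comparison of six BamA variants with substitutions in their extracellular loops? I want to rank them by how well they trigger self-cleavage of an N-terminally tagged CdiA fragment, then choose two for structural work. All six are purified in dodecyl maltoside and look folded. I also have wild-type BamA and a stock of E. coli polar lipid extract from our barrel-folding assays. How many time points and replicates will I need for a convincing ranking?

Most people would put every variant into that extract, but even wild type would probably give no cleavage, leaving nothing to rank. CdiA apparently docks on BamA and inserts itself, so lipids that support BamA's folding activity need not suit it. Use DMPC (14:0 phosphatidylcholine), at about 600 lipids per BamA and a steady 25 °C. First test wild type against empty liposomes, expecting roughly 70% or more cleavage versus a tenth in four hours. This rests on one fragment, so confirm the gap with yours, then let its kinetics and scatter set your time points and replicates.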